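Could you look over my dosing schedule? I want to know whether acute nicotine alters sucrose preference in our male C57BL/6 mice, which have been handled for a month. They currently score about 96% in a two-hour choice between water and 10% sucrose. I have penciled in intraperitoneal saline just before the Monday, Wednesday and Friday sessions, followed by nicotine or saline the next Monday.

An unfamiliar injection, even of saline, can make well-handled mice drink extra water, which lowers preference although sucrose intake barely changes. This can persist with alternate-day injections, so give saline immediately before sessions on consecutive days, right up to nicotine day.

First record three or four uninjected sessions, subtracting drip. Proceed once water intake and preference stay within those ranges for three injected days running, and use those days as baseline. The rule is unvalidated, so keep watching water in your concurrent saline group. Steady sucrose intake and normal rest days do not show readiness.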